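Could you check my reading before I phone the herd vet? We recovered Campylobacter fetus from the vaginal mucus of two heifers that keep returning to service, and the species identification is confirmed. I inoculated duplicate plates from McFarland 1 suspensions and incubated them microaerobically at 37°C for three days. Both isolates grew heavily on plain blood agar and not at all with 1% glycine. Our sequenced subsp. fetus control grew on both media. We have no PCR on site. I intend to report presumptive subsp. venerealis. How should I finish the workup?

Your reading is right, and you can make the call.

The 1% glycine plate misleads when an isolate grows on it and is named subsp. fetus for that reason. Subsp. venerealis, including biovar intermedius, can tolerate up to 1.1%, so such an isolate needs testing at several concentrations to see whether it grows above that level. Yours did not grow at 1%, so stronger plates would add nothing. Their heavy growth without glycine shows that the inocula were viable, and your control shows that the glycine medium supports subsp. fetus.

Finish the workup in the ordinary way.

1. Record the duplicate readings, the control result, the inoculum density and the incubation conditions.
2. Test fresh growth from each isolate for H2S production in cysteine medium and for selenite reduction. Skip growth at 42.5°C, which is too inconsistent to help.
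3. If both reactions are negative, record presumptive classical subsp. venerealis. If both are positive, record presumptive subsp. venerealis biovar intermedius. Two positives would not overturn your identification, because intermedius shares these reactions with subsp. fetus. If the reactions disagree or are borderline, repeat them or leave the biovar to the reference laboratory.
4. Word the report as "C. fetus, presumptive subsp. venerealis; growth at 0% glycine and no growth at 1%," and add the biovar when you have it.
5. Send both isolates for genetic confirmation, as you would any presumptive venerealis. The insertion sequence ISCfe1 indicates that subspecies, within which tcyB is present in intermedius and deleted in classical strains. Genome phylogeny can resolve the rare exceptions to either marker.

Tell the vet that the findings point to bovine genital campylobacteriosis, pending confirmation, and follow your local rules for notifying a suspected case.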